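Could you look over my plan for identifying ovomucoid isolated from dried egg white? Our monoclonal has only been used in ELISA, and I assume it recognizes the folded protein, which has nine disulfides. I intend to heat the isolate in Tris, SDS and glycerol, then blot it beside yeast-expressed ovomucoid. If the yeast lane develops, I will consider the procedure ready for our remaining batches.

Let the egg protein choose your conditions. A monoclonal can recognize unreduced recombinant protein yet miss its natural counterpart, as 1C4 can with roasted-peanut Ara h 2. Disulfides and ELISA performance do not predict the outcome.

Prepare both proteins with and without 75 mM DTT, heat for 10 minutes at 95 °C, and blot 2 µg per lane, spacing the treatments apart. Confirm loading on a Coomassie-stained duplicate. Keep whichever treatment reveals the egg-derived band. You need both because your antibody is untested on blots, and some do require intact disulfides.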